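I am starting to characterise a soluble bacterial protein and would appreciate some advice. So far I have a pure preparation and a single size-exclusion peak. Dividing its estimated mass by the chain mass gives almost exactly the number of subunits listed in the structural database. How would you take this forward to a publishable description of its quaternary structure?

Build the description around direct masses of your own variant. The match you have is weak evidence, because calibration can be off by about a quarter and elution also depends on shape and dissociation. Six subunits can masquerade as four, even when four is what crystallised.

Begin by establishing whether you and the database have the same protein. Compare the actual sequences, especially their cysteines, as one substitution between laboratory strains can favour another assembly. How often that happens is poorly known, but checking is cheap. Put reduced and unreduced samples side by side on SDS-PAGE. Should disulfide-linked dimers show up, determine native masses with and without DTT, or replace the cysteine.

Next, choose two ways of measuring mass that do not rely on shape. Mass photometry suits most buffers at around 100 nM, though species under 30–40 kDa escape it. Native mass spectrometry spans about 0.2–40 µM in volatile buffer, with abundances that are only relative. Multi-angle light scattering is another option, but overlapping species yield an average.

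Make these measurements over a dilution series, both immediately and after waiting. If the populations shift, you have an equilibrium, and a dimerisation can be fitted with Kd = [monomer]²/[dimer]. If several species persist in constant ratios, suspect covalent links or kinetic trapping.

Two further tools are optional. With small-angle X-ray scattering, model the full curve as a mixture, allowing assemblies the crystal lacks, since forward scattering is merely a concentration-sensitive average. With AlphaFold Multimer, try different chain counts and screen models above ipTM 0.85 for clashes or incomplete symmetry. Treat them as suggestions, because hexamers and disulfide effects can be overlooked.

Lastly, confirm that your methods agree at similar concentrations. Publish every species with its sequence variant, redox state, buffer and concentration, and favour those measurements over the annotation. Until you have them, your subunit count remains provisional.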